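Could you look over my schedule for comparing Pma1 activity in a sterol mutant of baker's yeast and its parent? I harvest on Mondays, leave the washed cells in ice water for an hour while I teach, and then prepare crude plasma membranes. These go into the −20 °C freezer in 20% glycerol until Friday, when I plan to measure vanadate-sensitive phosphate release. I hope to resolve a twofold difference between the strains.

Break the cells straight after harvest and assay that day. Your ice-water pause starves them, costing about 80% of Pma1 activity, and freezing costs roughly half despite glycerol. Both strains could end up with undetectable Pma1, yet show similar vanadate-sensitive rates from oligomycin-sensitive background alone.

For each fresh preparation, measure replicate rates without inhibitor (T), with 400 µM vanadate (V) and with 40 µM oligomycin (O). Compare the strains using (T − V) − (T − O), and treat any value within replicate scatter as undetectable.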